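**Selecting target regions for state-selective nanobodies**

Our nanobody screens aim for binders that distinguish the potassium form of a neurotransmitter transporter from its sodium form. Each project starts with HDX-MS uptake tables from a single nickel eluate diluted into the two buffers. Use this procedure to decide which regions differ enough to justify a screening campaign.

1. Divide the eluate's imidazole and sodium concentrations by the cumulative dilution at equilibration and labeling, because both travel with the protein.
2. Dialyze into each buffer before choosing targets. Equal imidazole can affect states unequally: it can raise serotonin transporter uptake in TM10 and the TM12/C-terminal helix in K+, yet do little in Na+.
3. Hold detergent and lipids constant and recheck ligand binding, since damaged protein also exchanges differently.
4. Label in both ions, with and without imidazole restored to carryover levels at matched pH. Extra replicates cannot reveal the bias, and sodium-only controls can miss it.
5. Calculate ΔD = K+ uptake − Na+ uptake per peptide and time. ΔD(with) − ΔD(without) isolates the bias. Its standard error is √Σ(s²/n) over four independent conditions, each with standard deviation s and n replicates.
6. Nominate only regions whose imidazole-free difference exceeds replicate error, preferably at consecutive times, so that the screen pursues an ion-dependent feature.
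7. Repeat this for each transporter, because the evidence comes from just one protein in detergent.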